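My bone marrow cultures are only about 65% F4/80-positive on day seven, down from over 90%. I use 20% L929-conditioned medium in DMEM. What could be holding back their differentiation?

My best bet is weak M-CSF activity in the L929-conditioned medium, especially if the drop coincided with a new batch. In order of likelihood, I would check these:

1. The conditioned medium may be weak or old. Make more from low-passage, mycoplasma-free L929 cells, harvest after 7 to 10 days, filter and freeze in single-use aliquots. Using 30% may tide you over.
2. The cultures may be exhausting their M-CSF. Seed about 4 to 5 million marrow cells in 10 mL per 10 cm petri dish, and add 5 mL of complete differentiation medium on day three or four.
3. A new serum lot may support them poorly. Compare it with a proven lot at 10%.
4. Harvesting or staining may be lowering the percentage. Rinse away floating cells, lift with cold PBS containing 2 to 5 mM EDTA, and check that adherent macrophages aren't left behind. Gate on live singlets, include CD11b and try fresh antibody.

The quickest test is to split one marrow preparation between your current medium, a good older batch if available, and 20 to 25 ng/mL recombinant M-CSF. If recombinant restores 90%, use it until you have validated a new batch. If everything stays low, look at serum, density and staining.

Meanwhile, feed your current cultures and restain on day nine, since slow ones often catch up.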